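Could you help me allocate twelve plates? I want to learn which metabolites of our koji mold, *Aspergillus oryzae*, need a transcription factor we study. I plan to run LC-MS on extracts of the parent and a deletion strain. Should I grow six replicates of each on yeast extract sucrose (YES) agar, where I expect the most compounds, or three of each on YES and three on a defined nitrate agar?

Split the plates. Extra YES replicates would sharpen your estimate for YES, but an unchanged peak would still show only that the factor is dispensable there.

In laboratory *A. niger* lacking LaeA, some compounds nearly or completely vanish on Czapek yeast autolysate agar yet persist on YES, for reasons that are unknown. Your mold and regulator may behave differently, so treat this as a risk to check, with no medium presumed to be the revealing one.

1. Grow and extract all twelve plates together, measuring agar pH at harvest.
2. Confirm that the parent makes each compound on both media. If it doesn't, find another producing medium before calling that compound independent.
3. Divide mean mutant area by mean parent area within each medium, looking for gains and losses.
4. Confirm clear losses by complementation. If the strains differ in pH, repeat with buffer before claiming direct regulation.

If the ratios agree, continue on the more convenient medium and confine your claims to the conditions tested. If they disagree, keep both and report each separately.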